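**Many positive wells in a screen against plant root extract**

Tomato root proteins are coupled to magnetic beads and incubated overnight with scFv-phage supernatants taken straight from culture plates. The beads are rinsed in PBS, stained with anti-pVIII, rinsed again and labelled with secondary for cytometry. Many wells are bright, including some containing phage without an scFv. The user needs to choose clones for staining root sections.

**Likely cause:** Nonspecifically attached phage survive rinsing and take up antibody. Wells rich in phage can therefore glow whatever their specificity.

**Remedy:** Drop the rinse before the primary antibody. Do not substitute a spin, because that also removes the free phage, which are thought to soak up excess antibody.

1. Pipette mouse anti-pVIII into the overnight mixture to give 1 µg/mL.
2. Shake at room temperature for one hour.
3. Centrifuge at 8,000 × g for 10 minutes, adjusting for your beads and plates, and rinse once with PBS.
4. Stain with anti-mouse secondary at about 4 µg/mL and collect 10,000 events.
5. Provisionally accept geometric means at least double the average for scFv-free phage across the expected titres.

**Verification:** This remedy rests on one system and may not transfer to root extract. Before rescreening, process control phage from 10^8 to 10^10/mL both ways and use the flatter, less scattered workflow. Add a known binder if available, since competition can weaken real signals. Recheck whenever you increase the primary concentration, which could cancel the benefit. Titre and sequence hits, then confirm them on sections.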